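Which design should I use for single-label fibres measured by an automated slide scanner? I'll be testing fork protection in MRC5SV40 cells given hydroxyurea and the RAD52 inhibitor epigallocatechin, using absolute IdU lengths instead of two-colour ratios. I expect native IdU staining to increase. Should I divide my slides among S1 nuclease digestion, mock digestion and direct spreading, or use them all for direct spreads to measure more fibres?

Divide them. Under this treatment, directly spread tracts stay essentially full length despite accumulating nascent single-stranded DNA, whatever instrument measures them. The S1 protocol reveals MRE11-dependent shortening.

Prepare inhibited and uninhibited cells all three ways within four hours of stalling. For digests, permeabilise, incubate with 20 U/mL S1 in zinc-containing acetate buffer (pH 4.6, 37°C, 30 minutes), then wash, scrape, pellet and spread. Mocks omit only the enzyme.

Inhibitor-associated shortening exclusive to S1 indicates hidden single-stranded DNA, while shortening that starts with the mock indicates handling. Spend your slides on that comparison.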